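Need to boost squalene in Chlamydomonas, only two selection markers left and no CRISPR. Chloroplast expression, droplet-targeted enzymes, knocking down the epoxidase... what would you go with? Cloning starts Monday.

I'd knock down squalene epoxidase first. Squalene normally goes straight on to sterols, and lowering the epoxidase has produced accumulation in Chlamydomonas where overexpressing squalene synthase alone did not.

Use marker one for an artificial microRNA, building two or three designs in parallel under HSP70A-RBCS2 or PSAD. Screen a few dozen colonies each by GC, and confirm the best by qPCR. You want a partial knockdown because sterols are essential.

Use marker two for FPP synthase plus squalene synthase in the best line. Codon-optimize them, include RBCS2 introns roughly every 500 bp, and add a fluorescent fusion for screening. Use UVM4 or UVM11 if you can, since they express transgenes more reliably.

Chloroplast expression is my fallback if knockdowns are sickly or get silenced. It puts production beside the MEP precursor supply and away from the epoxidase, but needs both synthases, removal of squalene synthase's membrane anchor, and several rounds of selection to reach homoplasmy. I'd leave droplet targeting until storage looks limiting, since it won't stop squalene being consumed.

Before Monday, start your parent strain on a terbinafine series, roughly 1 to 100 µM plus a solvent control, and measure squalene and growth after two or three days. That previews what blocking the epoxidase buys you. Cryopreserve good lines early, because knockdowns can fade.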